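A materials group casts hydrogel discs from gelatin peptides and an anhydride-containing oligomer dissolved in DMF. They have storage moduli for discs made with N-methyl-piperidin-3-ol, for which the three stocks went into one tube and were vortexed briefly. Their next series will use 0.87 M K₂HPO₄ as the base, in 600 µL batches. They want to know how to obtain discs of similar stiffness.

Mix the peptide and phosphate until clear, and add the oligomer last. This order follows from how a disc acquires its modulus.

Stiffness comes from cross-links, which start forming as soon as anhydrides meet unprotonated amines. The network therefore preserves any unevenness present while it forms. Concentrated phosphate precipitates the peptide on contact, probably by local salting out, and redissolving takes longer than a brief vortex. Combining everything at once thus starts cross-linking in a patchy mixture, giving a softer disc.

It follows that dissolving must finish before the reaction begins. Adding phosphate last should fail for the same reason, although that is an inference. Reducing it sacrifices base needed to keep the amines reactive.

For 600 µL, combine 240 µL of 37.5% (w/v) peptide with 60 µL of the phosphate. Mix thoroughly for at least 30 s, continuing until completely clear. Add 300 µL of 7% oligomer, vortex for 5 s and cast promptly.

Stiffness should be broadly comparable, but the evidence is limited, so measure organic-base discs alongside.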